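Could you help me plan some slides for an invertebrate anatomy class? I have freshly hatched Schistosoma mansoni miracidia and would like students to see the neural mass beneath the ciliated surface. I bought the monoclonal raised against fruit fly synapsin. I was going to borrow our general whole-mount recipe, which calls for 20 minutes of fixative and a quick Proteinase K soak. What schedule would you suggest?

Skip the Proteinase K soak, because it probably digests the very epitope you want to show. Use the cercarial preparation, which also works in miracidia. Allow 2 hours for fixation in 4% formaldehyde, rinse, and allow 20 minutes for 1% SDS in PBS. Then rinse, block and start your overnight primary incubation. Assess the slides by the neural mass itself, even if you add anti-tubulin. In cercariae, brief digestion often leaves flame cells glowing while nerves go dark, so a dim nervous system is no reason to add enzyme.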